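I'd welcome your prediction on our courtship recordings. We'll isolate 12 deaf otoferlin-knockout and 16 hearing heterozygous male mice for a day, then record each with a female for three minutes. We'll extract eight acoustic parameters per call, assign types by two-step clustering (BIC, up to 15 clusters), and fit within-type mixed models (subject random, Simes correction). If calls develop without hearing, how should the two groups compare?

Otoferlin loss blocks transmission from inner hair cells, so the knockouts grow up without hearing themselves or others. If courtship calls need no auditory experience, their vocal output should still develop normally.

Could the number of clusters distort that comparison? With calls from both genotypes clustered together, the same boundaries apply to both, so lumping or splitting would not systematically separate groups whose calls are alike. Coarse clusters could dilute a subtle change in a rare call, but substantially abnormal calls would still shift the acoustic values within types or the proportions of types used. Cluster number therefore leaves the prediction intact. Your random subject effect also prevents a few talkative males from counting as hundreds of independent observations.

Expect deaf and hearing males to produce the same call types in similar proportions, with overlapping durations, frequencies and modulation. Individual males will vary, especially in how much they call, but there should be no consistent genotype effect on the eight parameters after Simes correction.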